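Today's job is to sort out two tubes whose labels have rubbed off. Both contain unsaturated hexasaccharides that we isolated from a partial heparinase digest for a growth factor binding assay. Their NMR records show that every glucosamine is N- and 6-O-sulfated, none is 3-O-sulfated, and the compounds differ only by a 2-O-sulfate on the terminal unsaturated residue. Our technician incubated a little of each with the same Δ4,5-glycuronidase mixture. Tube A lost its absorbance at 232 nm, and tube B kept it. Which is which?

The natural answer is that B has the sulfate, since 2-O-sulfation blocks this enzyme. Is there any reason for me to distrust that?

I know the inference breaks down for 3-O-sulfated tetrasaccharides. Many of those stay intact despite a free 2-OH, probably in part because the enzyme prefers a 6-O-sulfate on the adjacent glucosamine. For such compounds I would settle the position with Δ4,5 2-O-sulfatase and compare their untagged ultraviolet spectra.

What I actually have are hexasaccharides without 3-O-sulfation, and both have the neighbor that the enzyme likes. I also know from the NMR records that there is just one difference between them. Tube A shows that this very backbone is digested when its terminal position is free, which leaves the sulfate as the explanation for B.

So I can take the assay at face value. I am relabeling A as the compound with the free terminal 2-OH and B as the 2-O-sulfated one. I will file the absorbance readings with the NMR records and release both tubes for the binding assay.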